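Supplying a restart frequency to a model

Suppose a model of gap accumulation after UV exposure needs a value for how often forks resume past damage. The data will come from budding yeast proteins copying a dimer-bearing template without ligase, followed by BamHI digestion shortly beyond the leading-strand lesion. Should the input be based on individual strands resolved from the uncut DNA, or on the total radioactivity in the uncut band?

Use the individual strands. Some lagging-strand daughters survive this digest, so the band total overstates restart and would make the model predict too many leading-strand gaps.

Follow native electrophoresis with a denaturing second dimension. Re-primed daughters yield a stalled strand and a restart strand, whereas lagging-strand daughters yield Okazaki fragments. Verify that the first two are absent with undamaged template and, separately, without Mcm10. Because gaps ending before the site are cut and lost, give the model the restart-strand signal, normalised for strand length and total replication, as a lower bound.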